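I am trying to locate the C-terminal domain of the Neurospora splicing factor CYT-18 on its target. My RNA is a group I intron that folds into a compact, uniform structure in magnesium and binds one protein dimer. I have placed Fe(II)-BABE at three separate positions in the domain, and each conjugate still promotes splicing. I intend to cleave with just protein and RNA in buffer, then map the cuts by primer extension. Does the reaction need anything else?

Your purified mixture should serve well. Dilute nuclear extract is worth adding when a loosely specific protein can cut at many exposed sites on unstructured RNA, which extract proteins probably mask. Your intron is compactly folded and holds one dimer, so you would be introducing radical scavengers for no expected benefit. Form the complex at a just-saturating dose, chill it, and cleave on ice for 10 minutes with fresh 5 mM ascorbic acid and 0.025% H₂O₂. Score the bands against mock-conjugated cysteine-free protein as usual.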